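You see a green cell after a three-plasmid transfection, and you assume that all three are working. Quite often you're wrong. Many such cells don't detectably express the whole set, for reasons we don't understand, and including them drags down your estimate of output per cell.

Or you trace cortical neurons from the lower brain and decide that every unmarked one projects elsewhere. But a small injection passes over the earliest-born cells, so you misfile them. Both times, you've assumed a thoroughness that you never measured.

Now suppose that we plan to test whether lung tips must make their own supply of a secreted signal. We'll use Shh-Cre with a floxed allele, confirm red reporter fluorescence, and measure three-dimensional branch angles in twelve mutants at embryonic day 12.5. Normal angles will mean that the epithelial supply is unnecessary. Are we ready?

We're again letting a label stand for completeness, and missed cells weaken effects. Red fluorescence is our green plasmid, reporting only on itself. Undeleted cells are our misfiled neurons, except that these can supply their neighbours. We might rule out a source that the lung needs.

So, not yet. For Wnt5a, early Shh-Cre can show nothing where later Sox9-Cre shows faulty branching, probably because working copies survive. Labs don't all agree, so test your own cross. Probe the floxed exon in the tips, add a second driver, and score day 13.5 too. Until you've shown nearly complete loss, say "we detected no defect in this genotype", and leave out "unnecessary".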